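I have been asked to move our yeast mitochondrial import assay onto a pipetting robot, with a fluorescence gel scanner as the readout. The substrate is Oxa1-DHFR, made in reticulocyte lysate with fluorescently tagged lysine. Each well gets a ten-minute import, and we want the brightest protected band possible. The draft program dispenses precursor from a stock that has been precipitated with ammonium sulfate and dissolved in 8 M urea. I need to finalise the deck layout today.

The robot and label leave the biology unchanged, so I will replace that stock with untreated lysate. Oxa1 is a strong presequence, and precipitation followed by urea can reduce its import, probably by removing lysate targeting factors such as TOMM34. I will also avoid an intermediate dilution plate, where the precursor could aggregate within minutes. The robot should dispense undiluted lysate last, into prewarmed, energised mitochondria, and mix immediately. To confirm this with our label, I will import one translation both ways and keep whichever gives more protected signal.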